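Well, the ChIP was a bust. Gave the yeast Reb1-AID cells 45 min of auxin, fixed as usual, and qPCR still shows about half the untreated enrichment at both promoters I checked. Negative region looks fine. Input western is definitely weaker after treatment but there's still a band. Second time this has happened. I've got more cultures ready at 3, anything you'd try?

My best bet is incomplete depletion. You still have a band, and strong Reb1 sites can stay well occupied with a fraction of the normal protein, so the ChIP may be accurate. I'd use the 3 o'clock cultures for a dose and time course.

Split them at an OD600 of about 0.3 to 0.4 into vehicle, your usual dose and a higher dose, using freshly made stock. For the higher dose, try 1 to 2 mM IAA, or 5 µM 5-Ph-IAA if you use TIR1(F74G). Take TCA samples at 0, 30, 60 and 90 minutes. Fix ChIP aliquots at 60 and 90 minutes, freeze the pellets, and only process them once you've seen the blot. Load 100%, 25% and 10% of the untreated sample so you can estimate what's left.

The pattern should separate the causes, likeliest first:

- If the band clears with fresh auxin, more auxin or more time, exposure was limiting. Use the earliest point with under 10% remaining, since Reb1 is essential and secondary effects build up.

- If it plateaus at both doses, suspect the TIR1 level. Check its expression, including induction or plasmid selection if relevant. An integrated copy under the moderate ADH1 promoter is normally enough. At least with TIR1(F74G), the very strong GPD (TDH3) promoter can leave more of some targets behind. That may not hold for Reb1, so if you use GPD, compare it with an ADH1 version.

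- A plateau could also mean some cells have stopped responding. Plate dilutions with and without auxin today. If a sizeable fraction form healthy colonies on auxin, restart from a verified single colony.

If the band disappears but enrichment stays, compare against an untagged strain, or IgG if you use a Reb1 antibody. Open promoters can give background that your negative region misses. Adding a weaker Reb1 site to the qPCR also helps, as it should empty first.

Should moderate TIR1 expression still leave a band, try a triple mini-AID tag or switch to anchor-away, which has worked for Reb1.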